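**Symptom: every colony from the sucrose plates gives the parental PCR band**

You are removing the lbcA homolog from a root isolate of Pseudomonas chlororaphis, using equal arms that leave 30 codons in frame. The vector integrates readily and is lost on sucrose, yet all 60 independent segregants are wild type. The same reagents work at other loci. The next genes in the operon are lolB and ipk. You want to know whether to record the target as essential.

This pattern arises when cells that resolve to the deletion die or grow poorly, leaving the revertants. Ideally about half would be mutant. Finding none among n puts the 95% upper bound near 3/n, here 5%, so further screening is unpromising.

**Likely cause:** The allele may lower expression of the essential lolB and ipk genes by removing an internal promoter or destabilizing their RNA. Keeping the frame does not exclude either, so do not call the target essential yet.

**Remedy:** Reuse the arms around aacC1 with its own promoter, oriented with the operon and lacking a terminator. Preserve lolB's ribosome-binding site and start codon. Counterselect with gentamicin present, confirm that no vector or intact target remains, and retain the cassette. Alternatively, supply lolB and ipk from another site and repeat the deletion.

**Checks:** The cassette remedy rests on one qualitative precedent at this locus in P. aeruginosa, and its mechanism is unconfirmed. Compare downstream transcripts with wild type, and complement any phenotype with lbcA alone. If you try both cassette orientations, recovery of only one implicates neighboring genes.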